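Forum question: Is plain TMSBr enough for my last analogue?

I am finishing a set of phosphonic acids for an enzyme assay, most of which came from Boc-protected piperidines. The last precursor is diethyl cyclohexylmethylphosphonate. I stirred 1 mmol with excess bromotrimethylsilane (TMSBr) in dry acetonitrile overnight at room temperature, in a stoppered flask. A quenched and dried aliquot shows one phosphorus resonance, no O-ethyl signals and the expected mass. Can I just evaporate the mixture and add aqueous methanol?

Best answer: Yes, the usual workup is right for this compound.

Extra care is needed when TMSBr removes ethyl phosphonate esters and an N-Boc group in the same pot. Each diester releases two equivalents of ethyl bromide, which can alkylate the newly exposed amine even at room temperature and without added base. For those substrates, you would include 3-mercaptopropyl silica together with triethylamine from the start to capture it.

Your last precursor, however, carries a plain cyclohexyl ring. It contains no nitrogen, and its side chain has no other nucleophilic group for ethyl bromide to attack. The byproduct will simply leave with the solvent. Adding the silica and base would only consume reagent and give you salts to remove.

Evaporate the volatiles into a cold trap in the fume hood. Stir the residue in aqueous methanol for an hour to hydrolyze the silyl esters, then concentrate and dry it. Record the usual proton and phosphorus spectra on the isolated acid. You can take your aliquot at face value as showing that cleavage is complete.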